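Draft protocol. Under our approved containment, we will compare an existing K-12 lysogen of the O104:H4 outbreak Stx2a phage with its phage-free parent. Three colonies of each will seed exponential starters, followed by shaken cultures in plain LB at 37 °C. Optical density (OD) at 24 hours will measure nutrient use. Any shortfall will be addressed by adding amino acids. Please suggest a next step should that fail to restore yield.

Comments. The draft equates the biomass left at the end with the biomass made, although one strain harbours an element that can burst it. Wherever cells can vanish before they are measured, their loss passes for failure to grow. The prophage could thus make this lysogen look severalfold worse at using nutrients than it is.

In plain LB, this lysogen can match its parent's exponential growth, then crash shortly after stationary phase begins, ending at roughly 10-30% of the parent's OD. Spontaneous induction is probably responsible. This is no rule for all Stx2a phages, as uninduced 933W lysogens can release none detectably. Before changing the recipe again:

1. Record the whole 24-hour curve, reporting doubling time, peak OD, final OD and 1 − final/peak.
2. In every medium, run qPCR on the exponential starter and final whole culture. Calculate ΔCt = Ct(phage) − Ct(chromosome), then ΔΔCt as final minus starter. The fold increase is 2^(−ΔΔCt).
3. Treat declining OD with a large increase as support for induction.
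4. Test metabolism in minimal media, looking for defects that do not track phage copies.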